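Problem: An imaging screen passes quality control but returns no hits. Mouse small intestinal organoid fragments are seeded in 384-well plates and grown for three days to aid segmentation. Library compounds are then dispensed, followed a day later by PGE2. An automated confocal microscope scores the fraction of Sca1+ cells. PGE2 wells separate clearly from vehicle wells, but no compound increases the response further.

The usual first move is to rescreen at a higher concentration. Change the dispensing day before trying that. Spontaneous YAP activity lasts roughly 72 hours from seeding, and compounds that only maintain it can look inert afterward. PGE2 still induces Sca1 then, so plates pass quality control while missing enhancers.

1. Dispense compounds or vehicle one day after seeding.
2. Renew them 24 hours later, with or without PGE2 (500 nM, or less if saturating).
3. Image all wells after another 24 hours, excluding dead cells with a dye.
4. Score (combination − PGE2) − (compound − vehicle) per biological replicate, and confirm consistent positives by Clu expression.

Add 500 µM melatonin wells as a control for potentiation itself. Label the original results "no enhancement with Day 3 addition; early window untested."

Support for this fix comes from a single compound at high concentration, and direct YAP activators may work at either age. Check your plates by imaging nuclear YAP in untreated wells daily through Day 4, and dispense before the signal drops.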